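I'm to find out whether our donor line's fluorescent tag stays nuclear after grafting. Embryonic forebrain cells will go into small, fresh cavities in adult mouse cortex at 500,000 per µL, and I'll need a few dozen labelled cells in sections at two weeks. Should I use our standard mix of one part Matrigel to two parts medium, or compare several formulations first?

The standard recipe favours firmness, and I know that pushing one property can take a process beyond its best overall yield. With these grafts, 1:2 can give variable sizes and gaps against the host, while 1:4 can still set and fills better, possibly because cells spread more freely. Not every lab finds this, so anyone measuring fill should check a few ratios.

To mislead me, though, the effect would have to reach my readout. I'm asking where a protein sits inside individual cells. A small graft with a ragged border will still supply a few dozen, and a gap beside it won't make a nuclear tag look cytoplasmic. Comparing formulations would spend mice without changing my answer.

I'll use the standard mix, fill once bleeding stops, let it set and seal. At two weeks I'll section and compare the tag with a nuclear counterstain.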